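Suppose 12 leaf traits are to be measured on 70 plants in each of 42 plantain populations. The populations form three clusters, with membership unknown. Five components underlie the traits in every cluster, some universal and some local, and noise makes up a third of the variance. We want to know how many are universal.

Each plant's traits sum universal contributions, local contributions and noise. For population i in cluster k, the data standardized within that population are therefore

Xᵢ = FᵢA′ + GᵢBₖ′ + Eᵢ,

where A holds common loadings, Bₖ holds s specific components, and the scores F and G are uncorrelated with unit variance.

Separate cluster fits ignore that A is a single matrix. Their versions of a shared component miss .95 congruence about half the time, despite maximal congruence rotation.

So estimate A once, minimizing Σ‖Eᵢ‖² across all populations. Update scores, loadings and memberships in turn, taking the best of 25 random starts and one all-specific start.

Freeing a truly local component captures structure, whereas freeing a universal one gains little. Explained variance R(s) should thus bend at the true s. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] over s = 2 to 4, and inspect the full curve from 0 to 5.

For data simulated from this model, expect success approaching nine in ten, dropping to half if the total needs estimating. Errors favor sharing, particularly when local components look alike. Keep five components and declare 5−s universal at the bend.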